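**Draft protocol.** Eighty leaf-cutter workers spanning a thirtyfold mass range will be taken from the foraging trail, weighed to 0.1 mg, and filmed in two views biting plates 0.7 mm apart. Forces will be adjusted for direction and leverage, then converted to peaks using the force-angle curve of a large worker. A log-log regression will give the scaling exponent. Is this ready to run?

**Comments.** A property of one subject is being imposed on the whole range. Any error in such a choice passes into whatever is fitted afterwards. Livestock geneticists risk this when they declare DNA-based predictions noiseless: noise that probably comes from faulty records should then lower the estimated accuracy.

Here the large worker's optimum is imposed and the exponent is fitted. Small ants will gape widest and receive the biggest upward adjustment, although tentative evidence from one species puts them nearer their optimum. The slope could fall when it ought to rise.

The angle of peak force can differ among sizes, so estimate it before correcting:

1. Use several plate spacings within each size class.
2. Measure anatomy for each class, and test at least eight ants within about 25% of that specimen's mass.
3. Fit each class's optimum and regress it on mass, checking that any trend survives dropping sparse classes.
4. Normalise each size's curve to its maximum, divide forces by the value at their filmed angles, and refit the exponent.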